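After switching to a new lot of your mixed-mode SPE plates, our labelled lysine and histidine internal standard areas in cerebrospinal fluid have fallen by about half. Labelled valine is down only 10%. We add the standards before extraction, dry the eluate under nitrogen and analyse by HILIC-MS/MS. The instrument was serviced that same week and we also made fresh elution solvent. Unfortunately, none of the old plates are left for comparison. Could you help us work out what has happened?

My best bet is incomplete elution. Assuming these are cation-exchange plates, lysine and histidine bind more strongly than valine, so a more retentive lot or weaker eluent would affect them first. Extra suppression from salts is next, followed by the service.

You can separate these without old plates. Compare pooled CSF spiked before extraction, the same pool spiked after extraction, and neat standards, all in triplicate at the same final concentration.

- If only the pre-extraction spike is low, you have extraction loss. Analyse the flow-through, washes and a second elution. For retained analyte, remake 5% ammonium hydroxide in methanol from an unopened bottle and elute twice, adding 20 to 50% water if needed. For breakthrough, acidify the load to about pH 2 and load less.
- If both CSF spikes are low against neat standards, suspect suppression from sodium or plate extractables. A spiked blank eluate will reveal the plate's contribution. Prewash with eluent, then re-equilibrate with acid.
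- If neat lysine and histidine are also low against historical values, check the standard stock, source settings, acquisition windows and any replaced steel tubing.

If the plates are implicated, send us the lot number and results, and request a different lot. Existing results may still be valid, since matched labelled standards compensate for losses, provided your low QCs pass.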